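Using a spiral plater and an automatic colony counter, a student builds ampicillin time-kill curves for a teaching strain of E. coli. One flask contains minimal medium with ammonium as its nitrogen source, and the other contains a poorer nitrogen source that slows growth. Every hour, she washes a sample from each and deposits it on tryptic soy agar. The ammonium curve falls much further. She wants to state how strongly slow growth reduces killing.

These cells pass straight from ampicillin treatment in minimal medium to rich agar, and the two flasks were growing at different rates.

**Question 1. Why might the gap between her curves mislead her?**

A survivor with a weakened wall may recover in its familiar liquid yet die on a rich plate, however precisely it is deposited. Counts from fast growth can be tens of times too low while those from slow growth remain about right. The error therefore persists in the ratio and looks like protection.

**Question 2. How should she count instead?**

She should use the most probable number (MPN). She washes each sample and resuspends it to its original volume in that flask's medium without drug. In the same medium, she makes three or more tenfold series, such as 50 µL into 450 µL, extending far enough to leave sterile wells. She incubates them at the growth temperature, protected from drying, until no new wells become cloudy. This takes a lag plus about 28 doublings, nearly a week for five-hour doublings.

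She then solves Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ for λ, the viable cells per mL. Here nᵢ is the number of wells at dilution i, pᵢ is the number that grew, and vᵢ is the mL of original sample left in each. Survival is λ divided by the pretreatment MPN.

**Question 3. When can she trust the spiral plates?**

She must plate the same suspensions and check each flask separately, because the loss is too little characterized to predict. The MPN-to-colony ratio should start near one. Where it stays there, plates are suitable. If it rises unequally, she reports the effect from MPN. Three series leave about fivefold uncertainty either way, so a small gap requires more wells and independent cultures.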